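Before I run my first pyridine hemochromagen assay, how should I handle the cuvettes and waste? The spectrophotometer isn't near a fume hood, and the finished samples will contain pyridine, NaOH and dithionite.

Do all the open handling in the fume hood and carry only sealed cuvettes to the spectrophotometer. Pyridine is volatile, flammable and harmful by inhalation and skin contact.

1. Use glass or quartz cuvettes with PTFE-lined screw caps or tight PTFE stoppers. Pyridine attacks polystyrene and acrylic, and alkali can seize ground glass.
2. Wear a lab coat and splash goggles. Pyridine penetrates thin nitrile quickly, so double glove and change immediately after a splash. Use laminate gloves for spills.
3. Mix and cap in the hood, wipe the outside, and carry the cuvette upright in a closed secondary container.
4. After the oxidized scan, return to the hood to add a few grains of dithionite, then recap and mix. Keep the stock dry, since damp dithionite can self-heat.
5. Empty samples and the first rinses into a dedicated waste bottle in the hood, labeled with every component, including any ferricyanide. Never add acid, which releases sulfur dioxide from dithionite and can release hydrogen cyanide from ferricyanide. Use a vented cap and arrange disposal through your safety office.
6. Wash the cuvettes promptly, because NaOH etches them, and bag contaminated tips and wipes as hazardous waste.

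Rehearse once with water to check for leaks. If you smell pyridine at the instrument, take the cuvette back to the hood.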